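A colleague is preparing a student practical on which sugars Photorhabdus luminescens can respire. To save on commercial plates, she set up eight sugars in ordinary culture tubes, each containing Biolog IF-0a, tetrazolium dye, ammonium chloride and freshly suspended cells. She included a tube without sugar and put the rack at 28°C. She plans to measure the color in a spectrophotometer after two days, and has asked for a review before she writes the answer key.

Borrowing the standard fluid and adding ammonium is routine, but here it could put false negatives into the answer key. IF-0a is reported to hinder Photorhabdus growth and respiration, and moving from plates to tubes does not remove that exposure. Ammonium adds a second problem, since the strains tested could not use inorganic nitrogen.

She should remake the tubes in M9 salts without ammonium, adding the dye and 0.05% w/v Casamino Acids. The sugar-free tube remains essential because amino acids also provide carbon. If it colors strongly, she should reduce the supplement while confirming that a mannose tube still responds well. To extend the practical to nitrogen sources, she should replace the Casamino Acids with 20 mM D-mannose and use glutamine as the positive control.

Only one laboratory's work supports the inhibition, so a direct check is worthwhile. She can prepare tubes of each fluid with matching dye, cell density, mannose and Casamino Acids. Fainter IF-0a tubes would implicate the fluid itself, which adding more nutrients to the original tubes could not establish.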